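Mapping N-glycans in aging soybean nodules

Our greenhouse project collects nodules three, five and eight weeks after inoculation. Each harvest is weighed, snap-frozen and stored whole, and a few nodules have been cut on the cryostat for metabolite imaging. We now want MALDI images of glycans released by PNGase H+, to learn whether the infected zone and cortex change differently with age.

Use formalin-fixed, paraffin-embedded nodules, even if they were frozen at harvest.

1. Fix in 10% formalin for 24 hours, embed and section. Unfixed cryosections can yield no glycans, possibly because uncrosslinked glycoproteins wash away.
2. Dewax, rehydrate and steam for 30 minutes in citraconic buffer near pH 3 to improve enzyme access.
3. Dry in a desiccator without a water exchange, because PNGase H+ works best near pH 2.6.
4. Digest and image one section to confirm glycan signal before committing the harvest. Evidence is thin, and other labs' results are mixed.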